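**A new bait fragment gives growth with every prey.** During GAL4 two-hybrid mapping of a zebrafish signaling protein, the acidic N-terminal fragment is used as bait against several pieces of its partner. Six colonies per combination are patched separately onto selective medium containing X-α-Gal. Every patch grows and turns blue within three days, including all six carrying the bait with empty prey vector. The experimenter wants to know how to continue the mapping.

Treat this as ordinary bait autoactivation. Large colony counts help when only a minority of co-transformants respond and a small sample could miss an interaction. Here the response is uniform and occurs without a partner, so more patches would add nothing.

Set aside the calls made with this bait. Move the fragment into the prey vector and use the partner as bait, or trim the activating region. Check a few colonies of each new construct against the opposite empty vector, and resume mapping once those controls leave the reporters off.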